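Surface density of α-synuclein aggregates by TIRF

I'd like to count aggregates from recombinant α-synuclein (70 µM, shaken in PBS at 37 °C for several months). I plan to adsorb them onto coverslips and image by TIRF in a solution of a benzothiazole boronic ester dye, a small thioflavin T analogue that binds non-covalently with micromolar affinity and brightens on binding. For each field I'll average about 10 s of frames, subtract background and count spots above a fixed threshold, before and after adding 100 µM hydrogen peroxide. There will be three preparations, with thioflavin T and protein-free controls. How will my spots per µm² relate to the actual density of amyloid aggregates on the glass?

TIRF excites only roughly the first 100–200 nm above the glass, where aggregates light up as they bind dye. Bleaching could erase spots if that dye stayed put, but micromolar affinity usually means exchange within about a second or less. Fresh dye from the largely unilluminated solution replaces bleached molecules throughout your 10 s average, so ordinary illumination should cost few counts.

Your spots per µm², minus the protein-free background, should therefore track the surface density of dye-binding amyloid aggregates, approximating it for those that are optically separated and bright enough to pass threshold. Peroxide converts the dye to its phenol, so count changes absent with thioflavin T indicate altered detectability.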